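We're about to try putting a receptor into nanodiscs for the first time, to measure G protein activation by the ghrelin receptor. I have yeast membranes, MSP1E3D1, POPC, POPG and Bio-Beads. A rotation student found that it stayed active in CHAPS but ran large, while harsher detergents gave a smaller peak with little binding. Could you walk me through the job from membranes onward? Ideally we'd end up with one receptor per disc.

The large CHAPS species may be oligomeric, and could enter discs that way, so get active monomers first. Try Fos-choline-14 to disperse the receptor, with a little CHAPS to preserve binding. Keep Fos-choline-14 at least equal to CHAPS by weight, since CHAPS-rich mixtures can bring oligomers back. The blend may not suit every receptor, so compare it with DDM by SEC and binding, including cholesteryl hemisuccinate (CHS) in both. If both fail, use LMNG/CHS, allowing longer for detergent removal.

- Use 50 mM HEPES pH 7.4, 500 mM NaCl and protease inhibitors. A ligand you can wash out helps stability. Solubilise membranes at 2 mg/mL protein in 0.25% Fos-choline-14, 0.1% CHAPS and 0.035% CHS for five minutes at room temperature. For DDM, use 5 mg/mL protein, 1% DDM, 0.2% CHS, 150 mM NaCl and 10% glycerol for two hours at 4 °C. Spin at 100,000 g for 45 minutes.
- Affinity purify and run SEC in 0.1% Fos-choline-14, 0.1% CHAPS and 0.02% CHS (or 0.05% DDM and 0.01% CHS). Keep the latest-eluting fractions that bind ligand, and reconstitute promptly.
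- Dry POPC and POPG at 3:2, then dissolve to 50 mM in 100 mM sodium cholate. Find the best lipid ratio with empty discs first, trying 100, 115 and 130 per MSP.
- Mix receptor, MSP and lipid at about 1:20:2,400, giving ten discs per receptor. Keep cholate near 20 mM and glycerol below 3%, and leave on ice for an hour.
- Add 0.5 to 0.8 g of washed, damp Bio-Beads per mL and rotate overnight at 4 °C.
- Remove empty discs using the receptor's tag, then run Superdex 200 without detergent. If both proteins rely on His tags, cleave the MSP's beforehand.

Excess discs favour single occupancy but won't separate existing oligomers. Check for one receptor per two MSPs on a gel with standards, ideally backed by single-molecule photobleaching, and measure the active fraction by saturation binding.

For activation, use Gq with beta-gamma subunits in a GTP turnover assay. This receptor has high constitutive activity, so compare ghrelin, no ligand, an inverse agonist and empty discs.

If binding disappears during purification, reconstitute straight from the fresh extract with excess MSP and lipid, and purify afterwards. That uses more MSP but minimises time in detergent. SMA extraction avoids detergent entirely, though it tolerates magnesium poorly and can restrict activation.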